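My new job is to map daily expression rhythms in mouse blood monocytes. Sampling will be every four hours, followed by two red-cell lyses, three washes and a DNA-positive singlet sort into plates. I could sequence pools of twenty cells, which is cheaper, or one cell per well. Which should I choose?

Both options equate an event with a cell. Anything that stays together through preparation gets counted once, contents and all. Stressed biofilms are similar: clumps survive sonication, and each probably scores as one bacterium on plating.

My gate can't see anucleate red cells tagging along. If their numbers varied with sampling time, I could report a false monocyte rhythm.

Even after this cleanup, around 40% of passing single-cell wells can hold globin, in tiers that probably reflect such passengers. Nearly every pool would therefore contain some, leaving no clean comparison.

I'll use single cells, score their mean log-normalised haemoglobin expression, and assign tiers from the histogram. I'll keep convincing monocytes with enough non-globin reads, fit tier alongside time, and recheck each rhythm in globin-free wells.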